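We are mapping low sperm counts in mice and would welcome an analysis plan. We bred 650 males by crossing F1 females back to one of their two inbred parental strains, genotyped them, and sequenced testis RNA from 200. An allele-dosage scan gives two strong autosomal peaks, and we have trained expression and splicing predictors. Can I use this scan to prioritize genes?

A hasty reply would send you off to recode everything recessively because this is male fertility, and you would gain nothing. Passing recessive statistics to S-PrediXcan and colocalization helps when all three genotypes occur and heterozygotes resemble one homozygote, so that a straight line fits poorly. Your backcross has only two genotypes at each autosomal locus. Any coding that separates them gives the same test, so go ahead with your scan.

Match effect alleles between the scan and predictors, and estimate variant covariances from your own cross. Run S-PrediXcan for expression and for splicing, with separate Bonferroni thresholds for genes and intron clusters. Follow with coloc.abf across each full linkage interval, retaining significant genes whose PP.H4 exceeds 0.8. Add the best colocalized variant as a covariate to see whether the peak vanishes, and plot sperm count and the RNA measure by genotype to establish direction.

Backcross haplotypes are long, so expect several neighboring genes to remain plausible until you have more recombinants or functional evidence.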